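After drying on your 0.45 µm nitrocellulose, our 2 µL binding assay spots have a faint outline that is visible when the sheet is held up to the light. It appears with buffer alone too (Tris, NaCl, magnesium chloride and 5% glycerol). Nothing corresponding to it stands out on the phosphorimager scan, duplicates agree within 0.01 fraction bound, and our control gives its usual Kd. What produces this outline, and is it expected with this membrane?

The outline is almost certainly a drying mark at the edge of where the liquid spread. That is normal for nitrocellulose spotted with this kind of buffer, and your results give no sign of a problem with the membrane or assay.

As the drop wicks outward and the water evaporates, salts and glycerol are left behind, often concentrated toward the rim. Glycerol barely evaporates and magnesium chloride holds moisture, so those pores scatter less light and look slightly different when backlit. The liquid can also carry a little of the wetting agent found in many nitrocellulose membranes to the edge. Seeing it with buffer alone rules out your protein as the source.

With nothing on the scan, duplicates within 0.01 and the usual control Kd, you can carry on without changing the buffer or prewashing the membrane. Keep drawing your inner and outer regions from the phosphorimage. If you're curious, spot 2 µL of water beside buffer with and without glycerol. A mark from water alone points to redistributed wetting agent, while a stronger one with buffer points to its solutes.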